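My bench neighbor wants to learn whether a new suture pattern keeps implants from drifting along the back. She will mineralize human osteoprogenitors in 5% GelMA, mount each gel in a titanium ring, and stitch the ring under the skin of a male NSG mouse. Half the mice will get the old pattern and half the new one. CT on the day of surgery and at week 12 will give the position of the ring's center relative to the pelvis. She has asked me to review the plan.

The plan is sound. The feature worth a second look is the late scan, because GelMA mineralized in culture loses its CT signal within weeks under mouse skin unless BMP-2 is added. That defeats an experiment in which the gel's own mineral has to be found or measured months later.

Her coordinates come from the titanium ring. Metal needs no cell-made growth factors to stay visible, and the body does not dissolve or clear it as it might a deposit of cultured mineral. The ring will be as easy to locate at week 12 as on the day of surgery, whatever becomes of the gel inside. It is also the part that the sutures hold, so its movement is exactly what she wants to know.

She should assign the suture patterns at random, align each mouse's two scans on the pelvis, and calculate the distance between the initial and final ring centers. I recommend that she go ahead as written and compare that displacement between the two groups at week 12.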